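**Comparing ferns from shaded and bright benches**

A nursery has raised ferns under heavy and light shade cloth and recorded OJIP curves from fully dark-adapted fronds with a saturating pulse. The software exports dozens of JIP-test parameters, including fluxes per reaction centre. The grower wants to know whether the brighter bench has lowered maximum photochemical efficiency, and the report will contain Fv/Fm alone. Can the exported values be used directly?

The only quantity being reported is Fv/Fm, which depends on the curve's starting level and peak. Growth light can change how photosystem II units share excitation, and that distorts comparisons of fluxes per reaction centre because they are calculated from the initial slope. That slope never enters Fv/Fm, so a connectivity correction would leave it unchanged.

Use the exported values of Fv/Fm = (Fm − F0)/Fm, with the starting level F0 defined identically throughout. Average the fronds within each plant and compare the benches as usual.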